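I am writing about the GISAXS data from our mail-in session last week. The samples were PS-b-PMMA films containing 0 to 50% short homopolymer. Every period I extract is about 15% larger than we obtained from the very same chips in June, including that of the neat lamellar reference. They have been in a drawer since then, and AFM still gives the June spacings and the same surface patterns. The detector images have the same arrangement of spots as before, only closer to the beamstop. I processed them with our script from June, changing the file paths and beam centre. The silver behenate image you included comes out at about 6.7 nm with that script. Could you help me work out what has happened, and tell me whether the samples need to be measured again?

This is almost certainly a calibration mismatch, and you should not need to measure again. Silver behenate has a period of 5.838 nm, so your 6.7 nm is about 15% too large, just like your films. Together with the unchanged AFM spacings, that shows the script is applying June's geometry to a different setup.

Most likely the detector was closer this time, at about 87% of the June distance, which would move every spot towards the beamstop. An X-ray energy about 15% higher would do the same, and both may have changed. Compare the distance and wavelength in the image headers or session log with those in your script. If a different detector was used, update the pixel size and mask too.

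Enter the recorded wavelength, then fit the distance and beam centre to the silver behenate rings, using pyFAI or similar. The first ring should fall at q = 1.076 nm⁻¹, with higher orders at integer multiples. Trust the fitted distance over the header, provided the standard sat at the sample position. Then reprocess the neat lamellar reference, which should match June to within a percent or two, before running the blends. If a small offset remains, check whether the standard and the chip centres were at different positions along the beam.

For provisional numbers, or if the session details are missing, multiply your in-plane periods by 0.871, refining that factor with your unrounded silver behenate result. The ratios of blend to neat periods are already correct. Do reprocess fully before interpreting anything along qz, using this session's incidence angle. If the energy changed, so did the critical angles, so check that you were still above the film's critical angle before comparing intensities with June.

For future sessions, have the script read its geometry from a separate calibration file, and run silver behenate through it first.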